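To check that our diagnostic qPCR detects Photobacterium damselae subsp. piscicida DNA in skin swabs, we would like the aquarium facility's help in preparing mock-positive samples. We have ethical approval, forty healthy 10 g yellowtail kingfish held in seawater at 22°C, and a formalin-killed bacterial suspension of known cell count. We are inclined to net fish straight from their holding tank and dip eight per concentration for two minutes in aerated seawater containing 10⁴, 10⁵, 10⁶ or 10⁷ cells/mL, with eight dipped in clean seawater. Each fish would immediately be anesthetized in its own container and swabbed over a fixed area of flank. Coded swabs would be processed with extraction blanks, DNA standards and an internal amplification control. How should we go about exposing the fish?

These fish only need to carry bacterial DNA on their skin until they are swabbed, so the killed cells do not have to attach actively or colonize anything. What matters first is how many come out with the fish. A retained film 10 to 50 µm thick over, say, two square centimetres holds 2 to 10 µL. That gives 20 to 100 cells at the lowest concentration and 20,000 to 100,000 at the highest. If a twentieth of the extract enters each reaction, I get roughly one to five genomes at the bottom and thousands at the top, before losses. The lowest group may be patchy, which usefully shows where detection fades.

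Formalin crosslinks DNA and can reduce the amplifiable fraction. However, qPCR targets are short, and even a tenfold loss would leave tens to hundreds of copies per reaction in the upper two groups. That would make apparent sensitivity conservative while still supplying mock positives. Inhibition by mucus or salt should be slight after extraction, and the internal control would reveal it.

The anesthetic bath could rinse off some of the film. Cells caught in mucus should partly remain, though, and the thousandfold concentration range leaves room for this. Losing another ninety percent would still leave around ten to fifty copies at the top dose. Individual containers prevent transfer between fish, while the clean-seawater group and extraction blanks would expose background or contamination. Netting may disturb some mucus, but it does so across all groups, and passive coating requires no skin preparation.

As for the dip itself, eight fish total 80 g. Even at a stressed oxygen consumption of 1,000 mg per kilogram per hour, they use under 3 mg in two minutes, while each litre of aerated seawater holds about 7 mg.

Expose the fish just as you propose, netting them straight into the two-minute dip, then anesthetizing and swabbing them. I am reasonably confident this will provide the graded mock positives you need.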